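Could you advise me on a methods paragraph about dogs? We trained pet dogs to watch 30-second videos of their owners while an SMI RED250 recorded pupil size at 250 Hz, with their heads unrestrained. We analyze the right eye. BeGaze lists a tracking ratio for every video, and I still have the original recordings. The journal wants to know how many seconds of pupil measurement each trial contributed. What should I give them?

Give them seconds counted from the right eye's raw samples. Multiplying the ratio by 30 overstates the answer because SMI does not treat labeled blinks as lost time. Its detector apparently sets no upper limit on their duration, so a dog could turn away for ten seconds, have that logged as a blink, and still score highly.

Export both eyes' timestamps, diameters and labels. Before interpolation, count right-eye samples that have a positive diameter and are not labeled as blinks, and divide by 250. Divide again by 30 for coverage.

Start by rejecting videos with any blink beyond 5,000 ms, and inspect coverage in the rest. If you use a two-second baseline, require 200 valid samples and no blink beyond 500 ms. Cut 100 ms from either side of blinks, finish cleaning, and recount for usable seconds. Report the median and minimum of both measured and usable seconds, with exclusions by rule.

These thresholds rest on limited evidence, so tune them to your dogs. Plot coverage against the ratio and inspect disagreements. Long or one-eyed gaps suggest lost tracking.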